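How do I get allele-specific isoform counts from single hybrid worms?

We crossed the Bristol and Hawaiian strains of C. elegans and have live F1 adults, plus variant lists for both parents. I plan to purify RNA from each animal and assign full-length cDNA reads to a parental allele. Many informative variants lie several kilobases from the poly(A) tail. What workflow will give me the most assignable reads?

**Best answer:** Bead-mill each intact worm straight away in RLT plus 1% beta-mercaptoethanol, then purify with RNeasy. Try two 2-minute runs at 20–30 Hz. Leave out the familiar detergent and proteinase K incubation, even as a softening step. It can break RNA without lowering yield, so your reads would stop short of those variants despite shearing and column cleanup. Milling alone gives comparable recovery with very little damage. The integrity evidence is limited to pooled worms, so pilot on pools by capillary electrophoresis and then check each hybrid's cDNA lengths.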